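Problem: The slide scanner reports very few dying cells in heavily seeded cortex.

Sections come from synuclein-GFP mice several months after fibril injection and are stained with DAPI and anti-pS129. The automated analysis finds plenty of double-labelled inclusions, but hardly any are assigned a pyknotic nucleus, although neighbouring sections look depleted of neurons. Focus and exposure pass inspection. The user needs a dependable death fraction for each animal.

Most people first loosen the pyknosis threshold, but that cannot recover cells already excluded. A minority of inclusions lack pS129, frequently in dying cells, and the double-label rule drops them.

Rerun detection using dense, compact or flame-shaped GFP, with cutoffs from unseeded controls. Record pS129 afterwards, and divide pyknotic hosts by all hosts. The gain is not well established, so inspect the recovered cells and confirm with cleaved caspase-3.

Add GFAP and NeuN on adjacent slides and report each class. Astrocytes with inclusions linger for months and can swamp the short-lived neurons.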